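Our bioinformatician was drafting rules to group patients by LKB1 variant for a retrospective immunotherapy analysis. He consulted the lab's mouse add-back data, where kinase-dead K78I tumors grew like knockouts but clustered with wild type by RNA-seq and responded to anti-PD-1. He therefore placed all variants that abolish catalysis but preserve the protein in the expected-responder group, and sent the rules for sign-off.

These rules could put patients whose tumors behave like knockouts among the expected responders, blurring any real difference between groups. They assume that K78I has no activity, yet it reportedly keeps roughly 10%. Its rescue suggests that a little catalysis is enough, and its failure to slow growth may reflect a higher threshold. Inactive D194A gives a knockout-like expression profile.

He should keep partly active, inactive and untested variants in separate groups. To assign them, the lab should express each variant in knockout cells beside vector, wild type, K78I and D194A at matched levels. It should then measure phospho-SIK or phospho-AMPK, using lysate dilutions to verify sensitivity below a tenth of the wild-type signal. He can score transcription separately as (variant − vector)/(wild type − vector), using log expression of clearly LKB1-responsive genes.

His original rule would gain support only if an inactive allele also restored anti-PD-1 sensitivity. The D194A evidence covers transcription, so predictions about treatment remain provisional, and treating D194A tumors is the direct check.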